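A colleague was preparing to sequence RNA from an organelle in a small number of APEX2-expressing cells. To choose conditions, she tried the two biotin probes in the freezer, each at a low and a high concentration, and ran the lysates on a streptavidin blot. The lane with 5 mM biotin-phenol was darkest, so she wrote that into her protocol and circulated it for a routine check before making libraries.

Review: The protocol should specify 5 mM biotin-aniline. She is right to leave the customary 0.5 mM behind, since it holds back RNA recovery with either probe. However, her blot reports protein labeling and says nothing about where captured RNA came from. Concentrated biotin-phenol looks best on a blot while collecting considerably more off-target RNA. Concentrated biotin-aniline increases RNA yield and remains specific, possibly because its radicals are quenched sooner. Without peroxide, it has little effect on viability.

She should load for 30 minutes at 37°C, react with 1 mM peroxide for 10 seconds, then quench and extract promptly. The deciding assay should be RT-qPCR of input and captured RNA, with biotin-aniline at both 0.5 and 5 mM. It needs to give her two separate numbers: percent recovery of a resident transcript, and that recovery divided by the recovery of a transcript from elsewhere. The higher dose passes if the first improves and the second holds. This check matters because the evidence does not yet extend beyond HEK293T cells.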